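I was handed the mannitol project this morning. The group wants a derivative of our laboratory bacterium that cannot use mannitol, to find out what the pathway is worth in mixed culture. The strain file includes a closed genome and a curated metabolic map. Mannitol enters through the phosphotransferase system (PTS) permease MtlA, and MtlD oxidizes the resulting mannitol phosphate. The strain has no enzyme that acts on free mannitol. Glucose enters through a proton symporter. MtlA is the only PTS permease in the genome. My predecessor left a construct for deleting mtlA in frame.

Will removing the transporter be enough? It can fail when a cell has several PTS permeases with overlapping specificities, because a second one can deliver phosphorylated sugar to the intact enzymes. That is probably why E. coli can grow on sorbose without sorAM. In such a background I would delete a pathway-specific enzyme, as one does with sorE, and measure sugar sensitivity separately.

Here, though, MtlA is the only PTS permease. There is no second one to supply mannitol phosphate, and any free mannitol that slips inside has no way into metabolism. Deleting mtlD would gain me nothing and could leave the cells accumulating an inhibitory intermediate. I will use the mtlA construct.

Once the deletion is verified, I will do the routine checks: washed cells on mannitol alone for three days beside parent and no-carbon controls, growth on glucose, and complementation. Then I will compete the pair in broth with and without mannitol, dividing each final mutant-to-parent ratio by its starting value. I can streak the parent today.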